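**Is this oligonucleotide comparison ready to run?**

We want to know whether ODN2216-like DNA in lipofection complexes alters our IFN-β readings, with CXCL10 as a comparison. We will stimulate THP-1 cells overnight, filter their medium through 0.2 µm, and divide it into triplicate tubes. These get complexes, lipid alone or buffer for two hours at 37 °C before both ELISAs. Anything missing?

**Best answer**

Using one cytokine as the steady comparison for another can mislead if it is selectively spared when production fails. In transfected monocytes, this DNA can stop most translation, interferon included, while CXCL10 carries on. Normal CXCL10 then says nothing reliable about cell health, and translation must be measured directly.

But that takes living cells exposed to the DNA. Yours are filtered out before it arrives, so both proteins are already made, and every tube starts with identical amounts.

Go ahead. Keep the added volumes equal, run the tubes on the same plate for each cytokine, and express each reading as a percentage of the buffer control.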